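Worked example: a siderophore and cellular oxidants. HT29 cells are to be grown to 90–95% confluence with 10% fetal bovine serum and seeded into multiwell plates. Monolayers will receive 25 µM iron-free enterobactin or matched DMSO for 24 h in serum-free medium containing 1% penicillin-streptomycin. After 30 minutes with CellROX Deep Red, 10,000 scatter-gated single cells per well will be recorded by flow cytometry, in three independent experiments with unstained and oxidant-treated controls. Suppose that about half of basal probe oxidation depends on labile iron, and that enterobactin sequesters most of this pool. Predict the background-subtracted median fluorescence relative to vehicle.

The obvious prediction is that fluorescence falls to a little over half of the vehicle value. CellROX Deep Red becomes fluorescent when oxidised, and labile iron promotes the reactions that oxidise it. Set the background-subtracted vehicle signal to 1, with 0.5 depending on iron and 0.5 independent of it. If enterobactin sequesters roughly 80–90% of the pool, and the iron-dependent signal falls in proportion, that component drops to 0.05–0.10. The total becomes 0.55–0.60.

What could undo this is injury from a day of iron deprivation without serum. Leaky cells might retain less probe and look dim, imitating a fall in oxidants, while cells with stressed mitochondria might look brighter and hide one. For either to change the answer, however, damaged cells would have to make up a substantial share of the recorded events.

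That is unlikely under these conditions. HT29 is a hardy carcinoma line, and established monolayers generally tolerate 24 h without serum. These cells also start with iron stores built up in serum, and chelation at this dose and duration is more likely to slow proliferation than to cause widespread death. Serum withdrawal itself is shared with the vehicle wells. Detached cells are largely lost during medium changes, and the scatter gate excludes debris and many shrunken, dying cells. It will not remove every damaged cell, but a small remaining minority moves the median of 10,000 events only slightly, far short of a near halving.

For each experiment, subtract the unstained median from the treated and vehicle medians, divide treated by vehicle, and then summarise the three ratios. The oxidant-treated control confirms that the probe responds.

The straightforward prediction holds: expect roughly 55–60% of vehicle fluorescence, reflecting the loss of most iron-dependent probe oxidation.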